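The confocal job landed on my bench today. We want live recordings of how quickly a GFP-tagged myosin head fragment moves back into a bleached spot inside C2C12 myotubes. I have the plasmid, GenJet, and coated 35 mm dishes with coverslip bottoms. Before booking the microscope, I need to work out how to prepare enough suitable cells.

Each recovery curve comes from a myotube formed by myoblasts that took up plasmid and then fused. Transfecting in suspension, as GenJet's maker advises, would leave me mostly rounded cells and a few faint, stunted tubes. I will therefore grow the cells to about 95% confluence in the imaging dish and transfect them where they sit.

Per dish, I need 2 µg plasmid plus 8 µL reagent in 200 µL serum-free DMEM, rested for 15 minutes on the bench. I will exchange the growth medium for a second 200 µL of serum-free DMEM, drop in the mixture, and check that the liquid covers the cells. They get 20 minutes at 37°C, followed by 3.5 hours with 2 mL growth medium added. Then I will wash with PBS and begin daily feeds of differentiation medium with 2% horse serum and 1 µM insulin.

I will provisionally book day 7. That timing is uncertain on coverslips, so I will first watch a spare dish for elongation, brightness and peeling.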